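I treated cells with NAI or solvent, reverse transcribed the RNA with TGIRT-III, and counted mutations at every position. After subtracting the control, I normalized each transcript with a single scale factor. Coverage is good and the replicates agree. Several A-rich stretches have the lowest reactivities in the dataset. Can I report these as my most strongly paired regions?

First split the unnormalized increases (treated minus control mutation rate) by base, and divide adenine's mean by the mean for C, G and U. With NAI and TGIRT-III, adenine can respond least, although it is usually among the strongest in other SHAPE protocols. A shared scale can then make unpaired adenines look paired. Evidence comes from one protocol, so check accessible, unpaired positions in your ribosomal RNA. If adenine lags there too, suspect the assay. Rank your regions again without adenines before calling any of them paired.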